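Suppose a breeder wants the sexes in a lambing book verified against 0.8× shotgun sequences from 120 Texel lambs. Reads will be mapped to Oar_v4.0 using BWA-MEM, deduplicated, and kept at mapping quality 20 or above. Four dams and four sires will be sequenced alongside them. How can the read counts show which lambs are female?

Shotgun reads sample chromosomes roughly in proportion to length and copy number. Reads per base on X, divided by the autosomal mean, should therefore give Rx = 1.0 for two copies and 0.5 for one. In this pipeline, females lose about a quarter of that and males about a sixth, leaving roughly 0.75 and 0.42. A typical ewe lamb thus misses the human 0.80 cutoff, although the sexes remain well separated. Confirm those positions in the eight parents, then try requiring a 95% interval wholly above 0.65 for XX or wholly below 0.50 for XY. Audit the book with that rule if it sexes every parent correctly.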